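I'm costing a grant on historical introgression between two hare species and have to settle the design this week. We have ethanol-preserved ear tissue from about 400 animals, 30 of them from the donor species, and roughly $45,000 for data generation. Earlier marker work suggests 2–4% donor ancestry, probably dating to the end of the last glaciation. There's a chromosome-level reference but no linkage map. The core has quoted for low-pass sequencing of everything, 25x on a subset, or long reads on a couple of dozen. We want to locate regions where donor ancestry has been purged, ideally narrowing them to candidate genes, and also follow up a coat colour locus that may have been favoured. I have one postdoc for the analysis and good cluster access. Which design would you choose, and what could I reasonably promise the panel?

I'd choose mostly low-pass sequencing, with a small deep panel. Finding depleted regions depends on estimating local ancestry frequency across many animals, while the deep genomes supply reference alleles and validation.

As a starting allocation, to adjust against your quotes:

- Sequence about 15 donors and 15 recipients at 20 to 25x, choosing recipients from the least admixed population where possible.
- Sequence 250 to 300 others at 1 to 2x, including the remaining donors.
- Hold back 10 to 15% for failures, and pilot about 24 extractions first.

For a genome near 2.7 Gb, that is roughly 3 Tb plus libraries. If it exceeds the budget, cut the low-pass numbers first.

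Use a caller that works from read counts, such as Ancestry_HMM, and build an LD-based recombination map from the deep genomes with pyrho. After several thousand generations, tracts will typically be tens of kilobases, so have the postdoc simulate these and downsample the deep genomes before committing the rest. If low-pass recovery is poor, as it may be with weakly diverged species, switch to 60 to 80 animals at about 15x. Budget time for a second caller and several posterior thresholds, and draw conclusions at the scales where the maps agree. Long reads are mainly worthwhile if you suspect a structural variant at the colour locus, and ear tissue in ethanol may not give long enough DNA.

You can reasonably promise:

- A genome-wide map of donor ancestry, with approximate admixture dates.
- A broad-scale test of whether ancestry is depleted in gene-rich regions, in regions of low recombination and on the X. At fine scales, easier tract detection where recombination is low may mask or reverse the trend, so check for this in the simulations.
- A ranked list of large deserts, assessed against neutral simulations.
- A test of whether the colour haplotype is introgressed and unusually common, plus a phenotype association if you have coat records.

I wouldn't promise individual genes behind the purging. At 2 to 4% ancestry, drift alone leaves many empty windows, and adding animals cannot recover short tracts that are missed in every carrier. With ancestry this old and rare, the map may be reliable only over several megabases, so pitch the deserts at that scale until you've checked. The colour locus is your best prospect for gene-level resolution, so give it its own aim.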